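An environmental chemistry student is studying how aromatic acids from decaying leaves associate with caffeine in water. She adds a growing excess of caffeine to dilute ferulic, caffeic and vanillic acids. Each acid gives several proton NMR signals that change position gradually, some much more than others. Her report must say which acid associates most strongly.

Question 1: The usual approach compares one fitted peak per acid. Why can it fail?

Answer: Protons within an acid can yield Kd values different enough to reorder the acids. Extremes often come from tiny or almost linear shifts, which also spoil a simple average.

Question 2: What should she calculate instead?

Answer: She should diagnose every resolved, nonexchanging proton using δ = δ₀ + Δδmax·L/(Kd + L), where L is the caffeine concentration. If the large, saturating curves agree, she fits each acid's protons simultaneously, sharing only Kd, and ranks that value with the per-proton range beside it. If those curves conflict, she checks for artifacts such as pH drift and reports separate apparent constants. Straight lines alone permit no ranking.

Question 3: When may she say that one acid binds best?

Answer: Its lead should hold across bootstrap draws and survive the omission of each proton in turn. Otherwise, she reports the uncertainty and names any deciding proton. Pooling may not suit every system, so an important conclusion needs a second experimental technique.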